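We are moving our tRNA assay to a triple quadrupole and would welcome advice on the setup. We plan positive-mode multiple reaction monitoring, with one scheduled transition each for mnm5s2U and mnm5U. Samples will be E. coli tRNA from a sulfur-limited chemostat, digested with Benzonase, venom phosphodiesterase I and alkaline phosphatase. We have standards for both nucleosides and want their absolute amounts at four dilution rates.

Run a full scan before fixing the schedule, because your transitions will record only the precursors you choose. Negative-mode analysis of this kind of digest shows mnm5s2U in three forms: free, a few percent as dinucleotide, and an unknown fraction as a product heavier by 154 Da. That is grounds to check your positive-mode assay before trusting the free count.

Search the entire gradient for the calculated protonated ions at m/z 304.097, 610.122 and 458.1, respectively. Use windows suited to your quadrupole's resolution, starting at ±0.2 for the +154 product. Collect product-ion spectra to look for the modified base, examine the isotope patterns, and make sure an enzyme-only blank lacks the peaks. Then build a transition and retention window for each confirmed form. A weak dinucleotide signal is no reason to drop the +154 search, and your standard gives the response of neither extra form.

Calibrate mnm5U as planned, since that 2-oxo uridine is unaffected. Report free mnm5s2U at each dilution rate as a lower bound, without a fixed correction, until the additional forms are shown to be negligible or accounted for.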